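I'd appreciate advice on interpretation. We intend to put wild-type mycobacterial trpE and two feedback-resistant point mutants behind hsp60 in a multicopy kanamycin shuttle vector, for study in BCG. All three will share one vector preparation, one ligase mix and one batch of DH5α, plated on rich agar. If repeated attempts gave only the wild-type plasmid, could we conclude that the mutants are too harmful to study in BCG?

Bad reagents would be the obvious suspect, but a wild-type clone made with the same materials largely clears them. The difficulty is that you would be judging an unregulated, continuously made enzyme by its effect on a different organism. An unchecked reaction can deplete substrate or build up product, and species differ in how much of either they tolerate. Loss in one host needn't predict loss in another.

Because hsp60 functions in E. coli, your mutants could be upsetting its chorismate or anthranilate levels. The result would suggest selection against them in DH5α, probably through toxicity, without proving that mechanism. BCG would remain untested, and you might drop two perfectly workable alleles.

In fact, hsp60-driven, feedback-resistant trpE can defeat cloning in DH5α and still be established in BCG. Rich agar doesn't guarantee E. coli's safety, and nor does omitting the enzyme's partner subunit.

Electroporate the desalted mutant ligations into BCG itself, alongside a vector-only ligation, and plate each whole recovery on 25 µg/mL kanamycin. At three weeks, let the vector-only background guide how many colonies you screen. Use PCR across a vector-insert junction to exclude chromosomal trpE, then sequence the promoter and complete insert from PCR products.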